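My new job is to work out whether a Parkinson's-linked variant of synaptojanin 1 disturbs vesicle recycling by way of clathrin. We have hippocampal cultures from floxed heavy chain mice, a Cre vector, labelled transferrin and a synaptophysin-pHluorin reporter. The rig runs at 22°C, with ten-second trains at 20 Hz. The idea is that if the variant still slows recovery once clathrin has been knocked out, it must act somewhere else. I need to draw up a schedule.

Everything rests on what "knocked out" means on imaging day. I'd be tempted to start once transferrin uptake disappears, but it is largely gone with a quarter of somatic clathrin remaining, when retrieval is still close to normal. With about an eighth left, retrieval slows roughly tenfold. If I start early, the variant could be acting on a working clathrin pathway while I conclude the opposite. Other groups don't all see this, and depth may not account for the discrepancy, so I'll establish it here first.

First, and above all, I'll allow about six days after Cre to reach roughly 90% loss. I'll sample every day, including day four, when I expect about 75%.

Second, each sample gets clathrin staining, a transferrin assay and a retrieval recording at 22°C. I'll quantify boutons separately from somata, since they might empty later rather than need less.

Third, I'll graph uptake and retrieval against measured clathrin. Responses to long trains get smaller with deep depletion, so I'll scale each trace to its own peak.

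Fourth, I'll validate any block. Co-transfected wild-type heavy chain should bring clathrin and retrieval back to control levels. AP2 and dynamin staining should hold up, and an acid wash should quench the persistent fluorescence, showing that the reporter is stuck on the surface.

Even then, I won't know which step fails, or whether prolonged loss did something indirect. I'll need acute inactivation before I write that clathrin acts directly.

If the two curves fall together, transferrin will do for scheduling. If retrieval never falls, I'll say only how much loss it withstood and won't place the variant outside the clathrin pathway. If it falls only near 90% and is rescued, I'll treat it as clathrin-dependent and compare variant with normal synaptojanin at that depth, bearing in mind that little retrieval will be left to slow.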